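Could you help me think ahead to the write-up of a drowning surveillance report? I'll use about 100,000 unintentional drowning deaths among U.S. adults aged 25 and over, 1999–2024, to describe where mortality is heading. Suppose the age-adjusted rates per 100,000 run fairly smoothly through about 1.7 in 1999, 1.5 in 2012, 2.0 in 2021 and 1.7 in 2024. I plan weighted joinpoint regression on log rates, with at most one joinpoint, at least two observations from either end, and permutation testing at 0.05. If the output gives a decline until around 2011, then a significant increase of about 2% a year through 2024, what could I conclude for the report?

Let's sketch the four points first. We fall from 1.7 to 1.5, climb to 2.0 in 2021, then fall to 1.7. That shape has two bends, but our model is allowed only one. If it spends that bend near 2011, the final slope has to average the long climb with the recent fall. The permutation test only tells us that one bend fits better than none.

What would we see if drowning mortality were no longer rising at all? We could get exactly this output, because roughly ten rising years outweigh three falling ones. A line growing at 2% a year from 1.5 reaches about 1.9 in 2024, passing below the 2021 peak and above the latest rate. The observed rates instead imply a rise of roughly 3% a year to 2021, followed by a fall of roughly 5% a year.

Could that fall be noise? With around 4,000 deaths a year, each rate has a standard error of roughly 0.03, so a drop of 0.3 is far beyond counting error or rounding. Incomplete 2024 records could exaggerate it, since drowning certificates can await investigation, and we should check whether those data are final. But we'd need about 15% of deaths missing to erase it, and the smooth descent through the intervening years argues against that.

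So we can't conclude that mortality kept rising through 2024. We should refit allowing at least two or three joinpoints and plot the observed rates against the fit. We'll probably find a second turn near 2021, although the short final segment will have a wide interval. The report can say that mortality declined until about 2012, rose to a peak around 2021, then fell about 15% to roughly its 1999 level. Whether that is a lasting decline or the unwinding of a pandemic-era excess will take more years to establish.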